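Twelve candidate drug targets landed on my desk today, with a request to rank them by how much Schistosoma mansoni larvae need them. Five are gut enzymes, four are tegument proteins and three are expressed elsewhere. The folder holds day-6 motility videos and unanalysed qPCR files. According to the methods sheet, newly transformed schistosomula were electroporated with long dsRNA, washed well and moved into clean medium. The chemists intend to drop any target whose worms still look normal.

The usual approach is to rank by phenotype, but that assumes every gene was silenced comparably. With this handling, I expect gut transcripts to be down just 0–15% and tegument transcripts about 50%. I could end up ranking delivery. These larvae respond mostly to dsRNA left around them, probably because they feed so soon after transformation, and soaking alone should push both groups past 75%.

I'll analyse the qPCR first and label poorly silenced candidates as untested. Then I'll repeat without pulsing, leaving around 400 worms per 1 ml well in 30 µg/ml dsRNA for six days, using Basch Medium 169 plus 5% serum. My three remaining genes may manage only 40–75%, so every candidate gets a pilot. Since not all labs find the same pattern, I'll include pulsed-and-washed wells for comparison, with irrelevant dsRNA under each treatment.

Before ranking, I'll confirm knockdown with primers outside the dsRNA, check untargeted transcripts and measure protein activity where possible. I must also tell the chemists that well-silenced worms can look normal.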